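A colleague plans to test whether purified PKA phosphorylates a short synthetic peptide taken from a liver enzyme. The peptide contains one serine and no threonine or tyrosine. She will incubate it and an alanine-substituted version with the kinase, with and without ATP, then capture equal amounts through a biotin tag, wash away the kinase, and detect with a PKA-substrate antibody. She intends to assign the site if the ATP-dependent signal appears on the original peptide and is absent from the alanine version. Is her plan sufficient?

The plan is sound. A single substitution becomes hard to interpret when a motif antibody detects several phosphorylated sites on the same molecule. SIK2 overexpressed in mouse hepatocytes is such a case, with a glucagon-induced band that persists until three or four sites are mutated together.

Her peptide has only one residue that PKA can phosphorylate. Once that serine is replaced, no second site remains to sustain the signal, however broad the antibody's preferences are. The kinase is washed away before detection, and its identity is known because she adds it in purified form. There are no further sites to map and no mutations to combine.

She should run the four reactions side by side, capture and wash them identically, and read them within the assay's linear range. For each peptide, she should subtract the signal without ATP from the signal with ATP. If the original peptide shows a clear increase and the alanine version stays at background, she should conclude that PKA phosphorylates that serine in vitro.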